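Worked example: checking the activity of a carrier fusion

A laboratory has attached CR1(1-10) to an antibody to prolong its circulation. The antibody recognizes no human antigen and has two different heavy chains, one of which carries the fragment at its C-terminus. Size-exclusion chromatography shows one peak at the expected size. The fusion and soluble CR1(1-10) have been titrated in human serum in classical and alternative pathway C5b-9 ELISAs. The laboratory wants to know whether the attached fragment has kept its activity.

Before predicting potency from the number of inhibitory units, ask whether those units can help one another. When an antibody carries two CR1(1-10) fragments, they can probably bind neighboring C3b molecules together. Alternative-pathway potency may then reach about 6 to 12 times that of the monomer, while classical-pathway potency stays near twofold, and the assays need separate expectations.

Here only one heavy chain carries the fragment. Each molecule has a single CR1 unit with no tethered partner, and the chromatogram gives no sign of aggregates that might supply one. The ordinary prediction therefore applies: one mole of fusion should act about like one mole of monomer in both pathways. The comparison proceeds as usual.

1. Convert both concentrations to moles of intact protein. The fusion is much heavier, so comparing by mass would make it appear weak.

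2. Confirm that the two proteins were run on the same plate at the same serum dilution, and that each curve reaches both plateaus.

3. Fit the curves and calculate R = IC50(monomer) / IC50(fusion) for each assay.

4. Repeat in independent runs, average log R for each assay, and convert the mean and its confidence interval back to ratios.

5. Compare both results with the same expected value of 1, using a margin chosen beforehand to reflect assay precision. Include the unfused antibody as a control, which should not inhibit.

If both ratios lie close to 1, conclude that the fragment has retained its activity. An alternative-pathway ratio of 1 is the proper result for this molecule and gives no reason to search for clipping. If the ratios are clearly lower, check the concentration first, then consider inactivation or obstruction by the carrier. If they are clearly higher, check the concentrations and the condition of the reference, and retest for aggregation.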